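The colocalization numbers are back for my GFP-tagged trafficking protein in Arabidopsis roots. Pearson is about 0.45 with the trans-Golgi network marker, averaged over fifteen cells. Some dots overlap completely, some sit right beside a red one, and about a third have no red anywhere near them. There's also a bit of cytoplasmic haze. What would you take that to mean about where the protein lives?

I'd read that as a protein partly at the TGN, with a second punctate pool elsewhere. A Pearson of 0.45 fits, although haze affects it.

1. Overlapping dots support TGN residence.
2. Adjacent dots suggest Golgi or another TGN subdomain, provided they aren't moving between channels. Line-sequential scanning checks that.
3. Isolated dots could be late endosomes, or TGN that your marker misses.
4. Haze is probably a cytosolic pool if the protein is peripheral. An anti-GFP blot checks for cleaved GFP.

Next, compare with Golgi (ST-mRFP) and late endosome (ARA7) markers, scoring distances between dots across several roots. For a quicker clue, try 33 µM wortmannin for an hour or so. If the isolated dots swell into rings, they're probably late endosomes.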